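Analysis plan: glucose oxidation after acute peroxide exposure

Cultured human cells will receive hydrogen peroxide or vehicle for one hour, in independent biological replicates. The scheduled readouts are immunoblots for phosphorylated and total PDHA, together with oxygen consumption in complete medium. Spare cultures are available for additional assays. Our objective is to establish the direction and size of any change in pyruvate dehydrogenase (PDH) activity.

The usual analysis scores lower PDHA phosphorylation and higher respiration as activation, but peroxide can produce both while inhibiting PDH. Reversible oxidation of three cysteines in the DLAT subunit can override dephosphorylation, while glutamine fuels the extra respiration. We therefore predict inhibition.

The primary endpoint will be directly measured PDH activity per milligram of protein, in mitochondria isolated with phosphatase inhibitors. Buffers will exclude reductants, which could erase the effect. Cell density and timing will be fixed because cells clear peroxide rapidly.

To assess oxidation, we will block free thiols with N-ethylmaleimide at lysis, reduce with DTT and label with PEG-maleimide, removing excess reagent between steps. On DLAT blots, shifted bands absent from a control without DTT will be divided by the unshifted band in the same lane. Respiration will be recorded with and without a glutaminase inhibitor.

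Findings vary among laboratories, so the activity assay will test our prediction in these cells. Wherever only phosphorylation is available, we will report that activity was unmeasured and may have decreased through DLAT oxidation.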